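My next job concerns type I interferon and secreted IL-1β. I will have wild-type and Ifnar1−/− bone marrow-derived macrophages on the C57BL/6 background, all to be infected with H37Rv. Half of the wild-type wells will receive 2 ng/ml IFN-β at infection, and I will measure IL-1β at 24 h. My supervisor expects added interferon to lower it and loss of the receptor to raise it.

Can I treat addition and deletion as opposites here? I couldn't for IL-12p40 or TNF-α. Added IFN-β lowers those at infection but raises them after an 8 or 12 h lead, and without added IFN-γ, receptor deletion lowers them as well.

However, I am measuring secreted IL-1β, with dosing at infection. For that readout the two manipulations really are opposed: addition brings it down and deletion sends it up. Even a 12 h lead would only make the suppression fade, without turning it into an increase. I have no need for a series of pretreatments.

I will plate both genotypes at equal density, give vehicle to every well that gets no IFN-β, and infect them together with the same medium handling. At 24 h I will compare treated wild-type cells and knockout cells separately against the infected wild-type vehicle group, then repeat with independent preparations. I am adopting my supervisor's prediction and setting up those three groups.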